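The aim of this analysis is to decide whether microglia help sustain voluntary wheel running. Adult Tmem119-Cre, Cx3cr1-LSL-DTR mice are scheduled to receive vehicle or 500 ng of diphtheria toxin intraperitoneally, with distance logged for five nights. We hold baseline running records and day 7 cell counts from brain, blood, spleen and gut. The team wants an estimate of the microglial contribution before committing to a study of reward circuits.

We will first establish which cells the injection removes. Adult lung interstitial macrophages express both drivers and are lost at around a tenth of the planned dose. A comparison with vehicle alone would therefore combine brain and lung effects, and our existing counts cannot separate them.

Body-wide expression of Tmem119 and Cx3cr1 will determine the pilot tissues, with lung mandatory. We will give 0, 50, 150 or 500 ng and harvest on days 1, 3, 5 and 7, since early losses can refill within a week. Absolute interstitial macrophage counts will exclude alveolar cells.

If no dose is selective, the running experiment will gain a low-dose arm with confirmed lung depletion and intact microglia throughout. Receptor-negative littermates will also receive toxin. For each night, we will compare each arm's change from baseline with that of its controls.

Reduced running at the low dose will count against an exclusively microglial cause. An effect confined to 500 ng will be compatible with one, but could reflect other high-dose effects, including lung monocyte loss. Whether lung macrophage loss alters running is unknown.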